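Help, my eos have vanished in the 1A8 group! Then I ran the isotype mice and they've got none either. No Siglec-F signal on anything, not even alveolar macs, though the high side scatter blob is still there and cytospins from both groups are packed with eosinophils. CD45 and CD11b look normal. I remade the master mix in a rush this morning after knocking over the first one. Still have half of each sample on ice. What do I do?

You almost certainly left the Siglec-F antibody out of the remade mix. Alveolar macs should be bright, and your cytospins show the eos are there, so this should be rescuable.

1. Keep the remaining halves cold and dark, and check that you have the right Siglec-F vial and fluorochrome.
2. Stain compensation beads or a small isotype-group aliquot with Siglec-F alone for 15 to 20 minutes. If any already stained cells remain, spike it into those instead. A restored signal points to the mix.
3. If it is still blank, check the laser, filter and detector voltage with another antibody in that channel. If that works, borrow a fresh Siglec-F vial. If beads are bright but cells are not, try a fresh vial too.
4. Once the test works, remake the full mix, ticking off each antibody. Fc block, stain for 20 to 30 minutes at 4°C with a viability dye included, wash and run one isotype sample before the rest.

Run them today, as granulocytes keep poorly. If you can't, stain, fix in 2% paraformaldehyde for 15 minutes, wash and refrigerate.

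Without working Siglec-F, use CCR3, or estimate eos as side scatter high, CD11b-positive, CD11c-low cells and check against your cytospins. Don't rely on Ly6G to exclude neutrophils in the treated group, because injected 1A8 masks it.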